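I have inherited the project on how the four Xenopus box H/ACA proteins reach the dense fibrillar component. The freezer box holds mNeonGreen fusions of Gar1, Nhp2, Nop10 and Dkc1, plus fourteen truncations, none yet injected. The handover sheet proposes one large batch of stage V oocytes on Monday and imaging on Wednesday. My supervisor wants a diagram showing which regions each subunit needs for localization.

Before cutting anything away, I need each whole protein to localize, and Monday's plan is unlikely to give me that for half of them. Oocyte nucleoli are already stocked. Tagged Gar1 and Nhp2 still get in, but Dkc1 and Nop10 reach the nucleus without visibly collecting in nucleoli. My best guess is that they belong to a core that seldom turns over, though I have no exchange rates. Their truncations would tell me nothing there.

So I'll split the job. Gar1 and Nhp2 stay in oocytes, at about 1 ng for two days. Dkc1 goes straight into two-cell embryos, a system where it does localize. I'll start within 100–500 pg, go as low as visibility allows, and image a day later, past gastrulation. Nop10 gets a pilot in both, because I don't know that embryos will help it.

For each full-length fusion, I want a background-corrected nucleolar/nucleoplasmic ratio clearly exceeding one in unwashed nuclei, with fibrillarin working alongside. Then its truncations can follow, once I've checked which also remove partner contacts.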